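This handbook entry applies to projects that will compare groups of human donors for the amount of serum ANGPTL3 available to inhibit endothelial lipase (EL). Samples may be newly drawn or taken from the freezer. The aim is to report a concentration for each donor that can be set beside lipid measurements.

EL inhibition in vitro requires ANGPTL3 trimers. Healthy human serum contains more full-length monomer than any other form, and that monomer is probably inactive. Total assays count it and can greatly overstate the active pool. Denaturing blots cannot tell the two apart.

1. Standardise feeding state, so that groups are sampled alike.
2. Measure trimers on streptavidin Meso Scale Discovery plates, capturing with biotinylated 1G12 and detecting with ruthenium-labelled 1G12. This is the essential step. Capture occupies a monomer's only epitope, whereas a trimer has copies left for detection.
3. Calibrate with verified trimer, so that the standard matches the form being measured.
4. Assay ANGPTL3/8 separately, because it inhibits EL about as well as trimers do.
5. Validate any other clone. Spike separate serum aliquots with wild-type trimer and monomeric L124A, then fractionate by size. Both should raise total ANGPTL3, in different peaks, but only wild type should clearly raise the same-antibody signal. Otherwise, fix the reagents first.
6. Compare your usual assay with the trimer assay on unspiked samples from every group, using one trimer calibrator. Keep it if they agree. If it reads much higher, report trimers separately, although cleaved fragments may contribute to the gap. Include every group because the trimer share, fairly stable in health, could shift with disease or treatment.
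7. Before using banked serum, compare stored serum with immediately assayed plasma from the same draw, checking recovery of added trimer. Nobody knows where the monomer arises, so losses during handling are possible. Use fresh plasma if its trimer share is higher. Similar shares argue against storage losses without proving that monomer circulates.
8. Report concentrations, since the assay may miss heavily cleaved trimers and is not a validated predictor of inhibition in the body. Give trimers and ANGPTL3/8 for each donor, and reserve total assays for questions such as deficiency or knockdown.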